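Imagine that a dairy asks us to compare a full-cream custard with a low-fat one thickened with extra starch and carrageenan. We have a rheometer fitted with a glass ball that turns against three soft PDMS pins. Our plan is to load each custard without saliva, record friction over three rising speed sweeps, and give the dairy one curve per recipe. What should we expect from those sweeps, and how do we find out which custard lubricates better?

Be prepared for the three sweeps to disagree. In one family of thickened sunflower-protein mayonnaises, friction can fall each time a loading is swept, proportionally more in the reduced-fat products. Throw out the first sweep as running-in, and the full-fat advantage can almost vanish. Average everything, and you dilute it. Our custards have different stabilizers, so for them this is a risk we must check.

The cause is unsettled. The emulsion may break down, or protein or polysaccharide may build a slippery layer. In either case, each sweep has a different history, so three sweeps are not three independent replicates.

Here is a workable procedure, though not a proven optimum. Make three batches of each custard and measure four fresh loadings per batch, fitting new pins for each batch. Load 1 g at 37 °C and 1 N. Rest it for 5 min, then raise the speed logarithmically from 10⁻⁶ to 10³ mm/s. Do the rest and sweep twice more on that sample, saving everything. Between loadings, clean the holder and pins with water and ethanol, and dry them.

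Now, at each speed, average only sweeps with the same number across loadings. That gives you three comparisons of the custards. Look carefully above about 500 mm/s, where later sweeps can plunge or climb, and don't assume that the first sweep best represents the mouth.

Next, plot both products by sweep number and loading order, and see whether their gap or ranking changes. If only the first loading on new pins differs, try preconditioning the pins. If the sweeps agree within replicate scatter for both custards, average them and count each loading once. If the drift comes back with every loading, that argues against permanent wear without telling you what is changing. In that case, keep the first sweep and send the dairy a separate comparison for each.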